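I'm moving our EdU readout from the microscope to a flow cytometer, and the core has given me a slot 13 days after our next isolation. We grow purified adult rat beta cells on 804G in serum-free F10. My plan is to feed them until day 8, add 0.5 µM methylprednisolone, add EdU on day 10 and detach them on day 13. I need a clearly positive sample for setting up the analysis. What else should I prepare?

Keep the booking, but move the first dose to day 1. Left untreated until day 6, these cells can lose their proliferative response to the steroid. Your day 8 sample could pass the viability gate and still look just like vehicle.

On day 1, take a baseline live count and add 0.5 µM methylprednisolone or vehicle. Replace medium and compound on days 4, 7 and 10. Include 10 µM EdU from day 10 until harvest, leaving one well without EdU to set the gate. You will not miss the response by starting so soon, because continuous exposure keeps drawing cells into the cycle for about two weeks. Expect roughly a fifth to a third to label.

Keep some parallel wells attached and count them whole with Hoechst and propidium iodide. Divide by baseline and by vehicle to check for real expansion, since harvesting loses cells.

If day 1 is impossible, dose by day 3. Evidence for this window is limited, and days 4 and 5 are untested, so use those only alongside an early start.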